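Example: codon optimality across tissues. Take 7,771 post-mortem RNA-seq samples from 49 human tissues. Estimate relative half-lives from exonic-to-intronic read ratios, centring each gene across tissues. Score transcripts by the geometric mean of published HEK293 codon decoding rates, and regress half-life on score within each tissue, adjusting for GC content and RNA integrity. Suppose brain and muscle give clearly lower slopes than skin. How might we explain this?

The simplest explanation is that codon optimality has less influence on mRNA stability in brain and muscle than in skin. Slow decoding promotes deadenylation and decay, so the slope reflects how much a transcript gains from having fast codons. Because each gene is centred across tissues, the slopes are relative. A low or even negative value means weaker coupling than average, and does not imply that fast codons destabilize transcripts.

Could the HEK293 reference have produced this ranking? Every tissue is tested against the same scores, so random errors in the decoding rates would shrink the slopes together and tend to blur their differences. To create the pattern, the codons that are fast in HEK293 and skin would have to be substantially reordered in brain and muscle. Human tissues share the same decoding machinery and wobble rules, and their tRNA pools are broadly similar at the anticodon level. The reference is therefore unlikely to account for a clear gap.

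Two mechanisms could weaken the coupling. Brain and muscle have high oxidative capacity, and a good ATP supply could keep scarce tRNAs charged, narrowing the speed difference between fast and slow codons. Alternatively, these largely non-dividing tissues may have less activity in the machinery linking slow ribosomes to decay, such as CCR4–NOT. The regression does not distinguish these mechanisms, but either would make codon choice matter less for half-life than it does in skin.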